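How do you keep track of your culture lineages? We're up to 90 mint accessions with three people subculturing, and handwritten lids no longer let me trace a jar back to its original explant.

I'd give every jar a unique ID on a printed label and record its parent jar in one shared spreadsheet.

1. Give each accession and original explant a permanent code, such as M042-E03.
2. Add one row per new jar, recording its ID, parent ID, explant code, date, passage, medium, operator and fate.
3. Print alcohol-resistant labels with a QR code and readable text, and stick them on the jar, since lids get swapped.
4. Work from one parent at a time, scanning it and labelling its daughters before opening the next. Never pool parents or reuse IDs.

Number your existing jars at their next transfer, marking uncertain histories as unknown. A cheap barcode scanner and a separate block of preprinted numbers for each person will prevent most mistakes.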